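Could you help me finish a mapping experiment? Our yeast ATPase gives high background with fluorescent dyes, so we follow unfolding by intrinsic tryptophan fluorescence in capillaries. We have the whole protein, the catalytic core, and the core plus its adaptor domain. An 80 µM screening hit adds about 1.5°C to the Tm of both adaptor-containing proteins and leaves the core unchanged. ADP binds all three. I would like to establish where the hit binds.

A melting temperature rises whenever an additive favors the folded state over the unfolded one, whether through one pocket or many weak surface contacts. Removing a sticky domain can therefore erase a small shift, even one caused by detergent. Dye-free detection does not change this.

1. Prepare all three constructs at about 7.5 µM with identical buffer and DMSO. Give each vehicle, hit, ADP or 80 µM CHAPS, in replicate. The detergent is the essential comparison.

2. Also test the hit with saturating ADP. A further shift over ADP alone suggests contact outside the nucleotide pocket, without showing specificity.

3. Calculate ΔTm = Tm(additive) − Tm(matched reference), with its uncertainty. If CHAPS and the hit show the same pattern across constructs, these scans cannot locate a site. Detergents may also decrease Tm. Support for this comparison is narrow and varies among laboratories, so determine the sign and magnitude in your own capillaries.

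4. Test saturation by surface plasmon resonance, with ADP as the positive control. Dilute the hit twofold from about 200 µM, solubility permitting, and fit the response at concentration C to R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response multiplied by the hit-to-protein molecular weight ratio. A curve that keeps climbing, with an excessive Rmax, indicates nonspecific or very weak binding.

5. Measure stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Featureless heats leave weak binding possible, since a sigmoidal curve needs protein well above Kd.

6. Assign the adaptor only if binding saturates, stoichiometry is plausible and the constructs agree. If the hit resembles CHAPS and never saturates, report an adaptor-dependent interaction with no evidence of a specific site over the tested range. That outcome neither proves a detergent-like mechanism nor rules out inhibition.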